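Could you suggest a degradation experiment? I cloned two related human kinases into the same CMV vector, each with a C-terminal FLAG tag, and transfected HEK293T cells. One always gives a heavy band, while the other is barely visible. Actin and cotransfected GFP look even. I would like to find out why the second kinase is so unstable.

Check the gap in another backbone first. A shared vector can hold back one coding sequence far more than its relative, which actin and GFP cannot reveal. Move both kinases into a vector with a different 5′ untranslated region, keeping their tags and Kozak sequences. Blot all four constructs together and calculate the loading-normalized ratio of weak to strong kinase within each vector. If that ratio shifts, relative expression depends on the vector, and the gap may even disappear. Start degradation experiments only if it persists.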